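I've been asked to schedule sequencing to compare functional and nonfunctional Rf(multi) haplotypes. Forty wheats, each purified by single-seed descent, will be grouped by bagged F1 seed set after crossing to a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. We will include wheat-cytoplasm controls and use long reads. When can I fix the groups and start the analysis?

Mixed seed lots would be the standard worry, but these lines are purified.

The weak point is that labels for one locus will come from a whole organism's phenotype. If the trait fails for some other reason, the locus gets the wrong label, and every later analysis inherits it. Here, working haplotypes could enter my nonfunctional group, and I might dismiss a causal variant because it failed to separate the groups.

Even with fertile controls, a nearly sterile F1 doesn't prove a defective Rf(multi). For unknown reasons, a few wheats that behave this way are known to restore normally in the first backcross, at unchanged dosage.

The groups must therefore wait at least one more generation. I'll cross sterile F1s as females to the 1RS.1BL maintainer, select 1B + 1RS.1BL progeny, and bag them. Those matching a single-dose control, around 2 seeds per spikelet, count as functional. The rest stay unassigned until further backcrosses and a second tester agree.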